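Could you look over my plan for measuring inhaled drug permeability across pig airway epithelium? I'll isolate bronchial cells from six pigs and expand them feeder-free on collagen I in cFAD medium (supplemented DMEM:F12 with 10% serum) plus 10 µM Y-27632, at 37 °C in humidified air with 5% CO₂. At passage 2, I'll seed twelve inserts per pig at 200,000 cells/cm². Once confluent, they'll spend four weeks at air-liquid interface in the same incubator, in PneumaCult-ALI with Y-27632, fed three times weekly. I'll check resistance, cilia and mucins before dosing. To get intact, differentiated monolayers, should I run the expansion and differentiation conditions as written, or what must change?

We are borrowing a medium developed for keratinocytes on fibroblast feeders, so we should ask what replaces the feeders' contribution. They support attachment and help keep basal cells proliferating despite serum and calcium. Here collagen I provides attachment, while Y-27632 limits dissociation-induced death and premature differentiation. Pig bronchial basal cells should respond to both, and we only need them to reach passage 2, so long-term exhaustion hardly applies.

Serum could favour contaminating fibroblasts or push the epithelium towards a squamous state. However, expansion is short, the inhibitor favours epithelial growth, and we then switch to a dedicated differentiation medium. Seeding at 200,000 cells/cm² should close the surface quickly. Ordinary incubator oxygen is also reasonable for cells that normally face inhaled air, and 37 °C, although slightly below pig core temperature, suits an airway lining.

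Keeping Y-27632 through the air-liquid phase deserves the most thought, since human protocols commonly withdraw it. ROCK inhibition alters junctional tension and could shift the barrier or the balance of cell types. But mucociliary differentiation is driven mainly by air exposure, retinoid signalling and the medium change, all of which we retain. These cells will also have relied on the inhibitor since isolation, without feeders, so withdrawal carries its own risk of cell loss and holes. We have no clear reason to expect better layers from removing it.

Four weeks with three feeds weekly is normally enough for cilia and mucus to develop. The failures we can reasonably foresee, leaky or poorly differentiated layers, are what the planned resistance, cilia and mucin checks detect before any drug is committed. Six pigs give us reasonable coverage of donor variation.

Let's run the expansion and differentiation conditions as written, including Y-27632 at both stages. We can be reasonably, though not completely, confident of getting intact, differentiated epithelium suitable for dosing.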